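Bright cilia in an antibody-stained schistosome larva might persuade you that the whole stain has worked. Yet the protease used to admit antibodies often abolishes tubulin labeling in the nerves, probably by digesting the sites that the antibodies recognize.

Similarly, isolating a myosin motor with its binding partners can recover only the tightest one. Calmodulin can be missed despite filling most sites on the working motor, probably because washing removes it.

In both, a sturdy survivor conceals what preparation seems to have taken.

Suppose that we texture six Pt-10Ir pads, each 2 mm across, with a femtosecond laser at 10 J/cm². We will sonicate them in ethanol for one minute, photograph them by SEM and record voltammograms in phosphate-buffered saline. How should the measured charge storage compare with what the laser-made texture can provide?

Match the parts.

| Case | Treatment | Survivor | At risk |
|---|---|---|---|
| Larva | Protease | Cilia signal | Nerve signal |
| Myosin | Washing | Tightest partner | Calmodulin |
| Electrode | Sonication | Pillars | Their finer structures |

The mechanisms differ, but each treatment can remove vulnerable parts before they are recorded. Expect charge storage and capacitance to understate what the laser achieved, even with convincing micrographs. On this texture, one minute of sonication can break off pieces as large as 5–10 µm.

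Unlike protease, cleaning can't be omitted, because redeposited nanoparticles detach during cycling. Unlike calmodulin, lost metal can't be added back. Use a CO₂-snow jet, aimed at about 30° to the stage. It gives similar stability and generally better performance, although it still removes pieces up to 2–4 µm. Image identical sites before and after spraying to find the mildest setting that clears the nanoparticles. Then confirm stability over 45 voltammetry cycles, with at least three sprayed pads and three uncleaned controls.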